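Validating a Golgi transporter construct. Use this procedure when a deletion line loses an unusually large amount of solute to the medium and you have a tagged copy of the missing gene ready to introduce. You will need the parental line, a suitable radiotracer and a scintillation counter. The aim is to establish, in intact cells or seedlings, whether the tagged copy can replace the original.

The customary test is to express the construct strongly and look for reduced loss, but this can reject a functional protein. Surplus transporter can keep efflux at deletion levels, probably through a small plasma membrane pool, while still rescuing growth.

1. Base the verdict on two or more native-promoter lines, and compare their transcripts with the parent's. This matters most, because the safe upper limit of expression is unknown.
2. Include the parent, deletion and any overexpressors in each run, so that comparisons are direct.
3. Label for about two hours, wash cold to remove external tracer, and chase with unlabeled solute. Divide released counts by released plus retained counts. Parental values at native expression establish function.
4. Follow a second, unrelated solute to detect nonspecific leakage.
5. Inspect stained cell borders at fixed imaging settings, since bright Golgi bodies distract from weak surface signal. Such signal supports direct export without proving it.
6. Test overexpression separately in the parent against empty vector, because any increase there is a gain of function.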